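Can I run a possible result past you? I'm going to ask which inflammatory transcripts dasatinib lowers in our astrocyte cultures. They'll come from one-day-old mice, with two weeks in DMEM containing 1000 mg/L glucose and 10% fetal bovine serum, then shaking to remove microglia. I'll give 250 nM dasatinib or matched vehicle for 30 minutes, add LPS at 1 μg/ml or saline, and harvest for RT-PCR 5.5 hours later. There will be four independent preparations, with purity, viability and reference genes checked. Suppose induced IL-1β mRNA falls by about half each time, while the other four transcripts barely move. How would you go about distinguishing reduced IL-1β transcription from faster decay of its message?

A halving of IL-1β mRNA at 5.5 hours could reflect less synthesis, faster removal or both, so the two rates need separate measurements. The four unchanged transcripts argue against general toxicity or a broad block of LPS signalling, but fit either mechanism.

The glucose concentration could influence inflammatory responses. However, 1000 mg/L is about 5.5 mM, close to normal blood glucose, and both arms share it. To mislead, the drug would have to create a large difference in glucose availability within six hours, which is unlikely in recently fed cultures. The same medium should be kept for the follow-up.

A more relevant risk is that transcription blockers can themselves alter the decay of inflammatory messages. A roughly twofold change in half-life, or more, would be needed to explain the result, so a chase should be able to resolve it, but it should be kept short and paired with an independent measure of synthesis.

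The practical first step is to measure unspliced Il1b RNA with intron-exon primers, alongside mature message, at about 1, 2, 4 and 5.5 hours after LPS. The RNA needs DNase treatment and controls without reverse transcriptase. Early samples matter because a transcriptional difference may have ended before harvest. In parallel, add actinomycin D at about 5 μg/ml around 3 hours after LPS, keeping dasatinib or vehicle present, and sample at 0, 30, 60, 120 and 180 minutes. Normalise to a stable RNA and express each arm relative to its own starting level.

Lower pre-mRNA with matching decay slopes would indicate reduced transcription. Unchanged pre-mRNA with a shorter half-life would indicate faster decay, and changes in both would indicate a mixed effect. If the two assays disagree, or little decay occurs during the chase, 4-thiouridine labelling can measure synthesis and turnover without blocking transcription.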